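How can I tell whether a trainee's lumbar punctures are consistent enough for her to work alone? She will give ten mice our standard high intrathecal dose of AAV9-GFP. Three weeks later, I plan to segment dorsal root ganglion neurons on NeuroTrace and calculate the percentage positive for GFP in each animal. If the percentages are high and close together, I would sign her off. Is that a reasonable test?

Check the percentages before judging her. After this treatment, some intensely green mouse neurons lack NeuroTrace, so a good injection could score low, though perhaps only slightly. Keep your segmentation, but search unsaturated images of the brightest ganglia for nucleated green neurons outside it. Add them to both the positive and total counts, and compare. Some neurons are also replaced by satellite cell nodules, so score hematoxylin and eosin sections blind for nodules and infiltrates; with lesions, your percentages describe survivors. If the recount leaves your verdict intact, assess her on the ordinary numbers.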